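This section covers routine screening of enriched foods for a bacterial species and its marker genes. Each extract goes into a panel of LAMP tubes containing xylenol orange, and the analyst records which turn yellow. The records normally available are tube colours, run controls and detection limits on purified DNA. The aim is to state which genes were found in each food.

A tube can contain product yet stay purple because its pH never fell below about 6.7. Food extracts can cause this for just one primer set.

1. Validate every target in the food itself, because purified DNA can conceal the weakness. Spike replicate target-free portions with 1, 10, 100, 1,000 and 10,000 CFU, then enrich and extract as usual.
2. Record colours, run those reactions on a gel, and test the extracts by qPCR. A ladder without yellow means the readout failed, whereas detection by qPCR alone suggests poorer amplification. Open tubes away from the setup bench to prevent carryover.
3. Flag any target with a worse limit by colour. The size of the gap cannot be predicted from other foods or primers.
4. In species-positive samples, confirm negatives for flagged or unvalidated targets by qPCR or buffered LAMP, since the species tube vouches only for its own primers. Otherwise write "not detected by colour, unconfirmed".
5. Accept colour alone for targets that match qPCR in that food, because routine confirmation adds little.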